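Working out which splice isoforms a monoclonal antibody detects

When its immunogen extends into an alternatively spliced tail, a monoclonal catalogued against a shared domain can miss an isoform containing that domain. Trust the label, and an expressed protein can look absent. Assuming that it detects only the immunizing isoform also misleads, because differently named isoforms can be identical or share part of a tail.

For example, 14A3D2, originally catalogued against the hemopexin domain of Drosophila Mmp1, detects isoforms PF and PC but misses PJ. This holds on reducing western blots and in fixed-cell staining of tagged proteins overexpressed in S2 cells. PD and PG are the same protein as PF, the source of the immunogen. Recognition depends on the tail. The epitope probably lies within residues 501–530, which PF and PC share and PJ lacks, although it could straddle the splice boundary.

In general, an antibody can bind any part of its immunogen, whatever the catalogue calls it. Another clone, even from the same immunogen, shouldn't be assumed to miss the same isoforms.

By default, spend a few minutes grouping identical proteins and aligning each with the immunogen's full residue range. Expect recognition of isoforms containing all of it, and treat partial matches as uncertain. Alignment cannot settle these, since an isoform can contain most of the immunogen and still be missed.

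If your conclusion depends on an uncertain isoform, express tagged isoforms separately. One workable recipe probes a single blot with mouse monoclonal supernatant at 1:100 and rabbit anti-FLAG at 1:2000, imaged in separate fluorescence channels. A tag-only band indicates an expressed but unrecognized isoform. Confirm expression with a common-domain antibody.

Sequence shared only by the recognized isoforms is your candidate epitope, and a provisional guide to untested ones.

When tagging GPI-anchored Mmp1-PC for this test, insert 3xFLAG after E548, just upstream of the anchor signal. This gives stable, active enzyme, whereas a C-terminal tag destabilizes it. Try the equivalent position first in other GPI-anchored proteins.

For judging which isoforms are detected, the usual reliance on the label is sound when the immunogen lies wholly within sequence common to all isoforms, when the gene makes only one protein sequence, or when you follow a single isoform that the antibody is known to detect. Otherwise, use the antibody for the isoforms it demonstrably recognizes. If it misses one, report it as isoform-selective and measure total protein with an antibody raised entirely against shared sequence.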